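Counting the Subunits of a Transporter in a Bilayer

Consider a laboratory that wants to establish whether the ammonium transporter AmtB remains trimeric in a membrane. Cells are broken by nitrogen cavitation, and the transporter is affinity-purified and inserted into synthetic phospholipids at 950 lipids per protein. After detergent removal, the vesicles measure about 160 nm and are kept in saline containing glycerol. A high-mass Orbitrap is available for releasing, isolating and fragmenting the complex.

Remove the glycerol and spray these vesicles with a strong supercharger, following normal proteoliposome practice. The strength of the agent should match the amount of lipid that must be dispersed, and 950 lipids per protein is a heavy load.

A different choice applies to vesicles formed directly from cellular membranes. They contain only about 30–50 lipids per protein and often aggregate during long acquisitions. Plain glycerol at 5% (v/v) can stabilize them while providing sufficient charge, although the lipid-ratio explanation remains unproven. In the present example, purification and reconstitution have eliminated the crowded membrane, so the conventional procedure applies.

1. Exchange the vesicles into ammonium acetate by dialysis or gel filtration, removing the salt and glycerol.
2. Repeat the size measurement by light scattering to confirm that the population is still uniform.
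3. Add 3-nitrobenzyl alcohol to 0.1% shortly before analysis, and mix gently.
4. Load a nanospray emitter and raise the voltage just enough to obtain a steady signal. Use the same aperture and position throughout, because initial droplet diameter influences supercharging.
5. Record survey spectra with minimal collision-cell energy. Increase source activation in small increments until protein charge states resolve. Release must occur before the quadrupole if the complex is to be isolated there.
6. Deconvolve the series and compare its mass with three times the monomer mass, allowing for bound lipids.
7. Isolate one charge state and identify the protein by combined electron-capture and collisional fragmentation, averaging until fragments can be assigned confidently.
8. In a separate acquisition, eject a subunit by collisional activation. A trimer should yield a monomer and a dimer whose masses and charges add up to those of the precursor.

If monomers dominate the survey, lower the source activation before concluding that they existed in the bilayer. Excess energy can break a complex apart during its release.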